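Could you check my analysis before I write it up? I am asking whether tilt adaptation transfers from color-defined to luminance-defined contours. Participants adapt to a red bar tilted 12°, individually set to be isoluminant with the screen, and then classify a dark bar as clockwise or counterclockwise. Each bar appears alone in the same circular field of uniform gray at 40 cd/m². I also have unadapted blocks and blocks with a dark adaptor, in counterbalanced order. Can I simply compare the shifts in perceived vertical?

Shifts like these arise when prolonged viewing biases orientation coding, and their size can depend on the surroundings as well as the contour. That causes trouble when, for example, an adaptor is built from a field of inducing lines and the test appears on blank gray. The background change can hide transfer, so the test then needs similar lines behind it.

Both of your bars appear alone on the same gray field. Their backgrounds already match, so go ahead with your comparison. Adding texture to the test would introduce a mismatch.

1. For each participant and condition, fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is test angle, a is slope and b is perceived vertical.
2. Subtract unadapted b from each adapted b.
3. Compare the red-adaptor and dark-adaptor shifts within participants, with confidence intervals.

You can also report their ratio, provided the dark-adaptor shift is well above zero. A reliable repulsive shift after red adaptation supports transfer from color to luminance.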